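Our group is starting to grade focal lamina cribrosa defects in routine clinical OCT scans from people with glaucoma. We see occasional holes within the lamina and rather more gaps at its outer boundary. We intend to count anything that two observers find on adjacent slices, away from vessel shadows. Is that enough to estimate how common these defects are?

Your rule handles noise and shadows, but the boundary gaps need one more test. The neighboring sclera is birefringent and can turn light into a polarization state that an ordinary scanner misses. Both observers would then see a convincing gap in sound tissue, on successive slices and even en face.

Ask the manufacturer whether your images are already polarization-independent. If so, proceed. If not, reimage the eyes with boundary gaps densely, using polarization-diversity detection with matched reference powers. Build two volumes from the orthogonal complex fields: |E1 + E2|², resembling your clinical scans, and |E1|² + |E2|², free of this artifact. Pinpoint each gap in the first before opening the corresponding slice of the second. Discard gaps that disappear, retain unshadowed ones that survive, and cross-check en face.

Where reimaging is impractical, call them suspected defects and state that birefringence artifact was not excluded. Identify the instrument, give central and boundary counts separately, and show how prevalence moves when some boundary gaps are dropped. Expect most to be real, though the evidence is slim and instruments may differ.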